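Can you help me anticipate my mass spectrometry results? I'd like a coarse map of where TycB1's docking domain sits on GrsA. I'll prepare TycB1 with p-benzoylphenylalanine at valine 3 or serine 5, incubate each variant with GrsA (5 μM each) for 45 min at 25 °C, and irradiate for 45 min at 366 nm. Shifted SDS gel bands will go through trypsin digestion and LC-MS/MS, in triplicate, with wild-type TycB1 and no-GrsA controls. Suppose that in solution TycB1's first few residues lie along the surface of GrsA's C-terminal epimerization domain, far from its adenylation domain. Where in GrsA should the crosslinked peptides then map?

Excited benzophenone inserts into C–H bonds within roughly 3–4 Å of its carbonyl oxygen. Allowing for the side chain and some flexibility, it samples roughly 10–15 Å around the backbone position where you put it. If it finds no partner, it relaxes and can be excited again, so a long irradiation accumulates links at the surfaces it visits most.

The probe is bulky and favours methionine, so it is reasonable to ask whether the map could reflect its chemistry more than the docking site. That preference only operates among residues within reach. It could shift the link to a methionine a few residues away, or onto a neighbouring helix, but it cannot carry it tens of ångströms to another domain. Likewise, replacing valine 3 or serine 5 might loosen local packing and lower the yield. To change a domain-level assignment, the substitution would have to abolish normal docking and create a new binding site elsewhere, which is unlikely, particularly for both variants. Agreement between the two positions would make that explanation less plausible still. These effects matter for assigning exact residue contacts, but they are smaller than the resolution you need.

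In the spectra, look for the Bpa-containing N-terminal tryptic peptide of TycB1 joined to a GrsA peptide, with a mass equal to the sum of the two. These species should be absent from the wild-type and no-GrsA controls. The two variants may label the same peptide or different ones, and peptides that are adjacent on the folded surface can be well separated in sequence.

The crosslinked peptides should map to GrsA's C-terminal epimerization domain, roughly the last 450–500 residues of the protein, clustered on the patch where TycB1's N-terminus lies, with few or none in the adenylation domain.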